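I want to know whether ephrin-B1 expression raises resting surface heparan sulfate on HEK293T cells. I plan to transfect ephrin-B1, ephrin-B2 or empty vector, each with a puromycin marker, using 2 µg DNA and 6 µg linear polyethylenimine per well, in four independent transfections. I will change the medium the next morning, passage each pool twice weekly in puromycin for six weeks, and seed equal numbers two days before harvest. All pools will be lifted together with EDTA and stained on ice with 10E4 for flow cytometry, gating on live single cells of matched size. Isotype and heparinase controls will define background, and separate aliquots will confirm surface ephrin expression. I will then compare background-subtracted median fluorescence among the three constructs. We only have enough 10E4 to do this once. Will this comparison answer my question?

With one staining available, what matters most is whether anything besides the amount of heparan sulfate could change 10E4 binding among the pools. Polyethylenimine deserves thought because it is a polycation that binds heparan sulfate and enters cells with it. Shortly after transfection, it could cover the epitope or clear it from the surface. Your cells, however, will have gone through about twelve passages and dozens of doublings, while surface proteoglycans turn over within hours to a day or so. No meaningful residue should remain, and the empty vector pools will have had the same exposure, as they will to puromycin.

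The harvest also protects the measurement. EDTA spares the core proteins that trypsin would cut, and staining on ice limits internalisation. Equal seeding reduces differences in density. Ephrins can alter adhesion and shape, but gating on live single cells of matched size keeps clumps, larger cells and sticky dead cells from raising the median. Your isotype and heparinase controls will show how much of the signal is specific.

Six weeks of selection can leave resistant cells that have silenced the ephrin, which would weaken a real effect, but your separate aliquots will reveal that. A pool could also drift by chance. Four independent transfections guard against mistaking that for an effect of the construct, with each pool counting as one replicate. The ephrin-B2 pools will then indicate whether any rise is particular to ephrin-B1.

One limit belongs to the antibody itself. Because 10E4 recognises an epitope containing N-sulfated glucosamine, stronger staining can reflect altered sulfation as well as more chains or longer ones. That affects the wording of the result, which should refer to 10E4-reactive surface heparan sulfate, without undermining the comparison.

In that usual sense, I am fairly confident the experiment will answer your question, although four replicates may leave a very small change unresolved. I see nothing that warrants altering the design, so go ahead and use the antibody.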